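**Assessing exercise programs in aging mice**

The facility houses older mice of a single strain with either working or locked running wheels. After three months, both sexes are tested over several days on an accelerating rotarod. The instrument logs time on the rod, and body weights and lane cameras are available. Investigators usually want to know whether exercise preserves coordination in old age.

Exercise may change strength and weight as well as coordination, and each can affect time on the rod. Measure both phases of every trial.

1. **Log the first passive rotation and leave the mouse on.** This is one full revolution spent hanging on. Stopping here discards any benefit to clinging, while logging only the fall invites crediting that benefit to coordination.
2. **Count every passive rotation.** Film the lanes or run fewer animals together, since rotations are easily missed.
3. **End at a fall or the limit, normally 300 seconds.** Flag trials without rotations and those reaching the limit. If many reach it, add a faster ramp, because a ceiling conceals differences.
4. **Calculate two durations.** Walking time runs to the first rotation, or to the end if there was none. Remaining time is total minus walking time, including any resumed stepping.
5. **Compare total, walking and remaining time, plus counts.** Use housing and sex as factors and trials as repeated measures. The mean walking and remaining differences add to the total, revealing its source. When remaining time is often zero, bootstrap whole animals for confidence intervals, since one animal's trials are related.
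6. **Interpret where the groups part.** Shorter walking fits poorer coordination. Similar walking with earlier falls and fewer rotations suggests less capacity or willingness to hang on. Call walking unaffected only if its interval excludes a meaningful deficit. Judge learning separately, from gains across trials.
7. **Check weight and test grip or wire hanging before claiming weakness.** Heavier sedentary mice may cling less well.

How often groups differ mainly after the first rotation is unknown, so inspect your own footage. If rotations almost never occur, the split is unnecessary. For past sessions with only fall times, rescore any video. Without video, report a difference in rotarod performance and state that coordination, grip and motivation cannot be separated.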